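Dear student,

Molecules often depend on their neighbours for a good grip, so a stripped-down preparation can make a strong interaction look feeble. In one form of the blood protein alpha-1-antitrypsin, a fucose sugar improves binding to an enzyme, probably by positioning the ends of its sugar chain. Clip those ends for easier analysis and the benefit vanishes, with the fucose still attached. Now to your plan.

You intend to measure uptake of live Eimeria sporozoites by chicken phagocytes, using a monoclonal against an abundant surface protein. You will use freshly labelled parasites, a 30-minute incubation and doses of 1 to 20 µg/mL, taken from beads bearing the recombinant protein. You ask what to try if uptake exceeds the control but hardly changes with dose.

Your beads, like the clipped protein, keep the recognised part and omit what lies around it. I suspect that they exaggerate how much antibody is needed. Your flat line could then be a plateau, which you might mistake for a nonspecific effect.

Malaria sporozoites give a precedent, probably owing to their tightly packed coat. Antibodies that lose activity below 100 ng/mL on circumsporozoite protein beads can drive strong neutrophil uptake of live parasites at 5 ng/mL. I cannot promise that gap in Eimeria, but dilute before you concentrate. Keep 1 µg/mL as a link to your first run, and add 125, 25, 5, 1, 0.2 and 0.04 ng/mL, with constant volume and parasite numbers. If I am right, uptake should persist below the bead limit before falling to the control level.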